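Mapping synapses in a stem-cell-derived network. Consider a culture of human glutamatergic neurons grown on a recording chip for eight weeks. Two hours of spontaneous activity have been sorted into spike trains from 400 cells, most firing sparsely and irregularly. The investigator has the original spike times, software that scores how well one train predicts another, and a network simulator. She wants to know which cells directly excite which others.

The most valuable step is to separate positive from negative dependence. Lagged mutual information and transfer entropy both reward a spike that predicts silence. Even in an excitatory culture, anticorrelated and mostly unconnected pairs can fill the upper tail. Removing them can increase the yield at fixed precision severalfold, whereas later corrections add less.

1. Choose the timing by simulation, trying 5–10 ms bins among others. At 40–80 ms, count target firing in the same or next bin. If timing is precise and delays vary, first scan lags in roughly 1 ms bins and take signs at each pair's cross-correlation peak, since true synapses can look negative elsewhere. That combination is untested, so verify it in simulations.
2. Binarize the trains, tabulate source i's state against target j's lagged state, and compute mutual information. Multiply it by the sign of n11·n00 − n10·n01, where n counts each combination and 1 means firing.
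3. Plot unsigned scores against lagged correlation, report the tail's negative fraction, and retain only positive pairs. Expect little benefit if that fraction is small. Negative pairs do not establish inhibition.
4. Raise the retained scores to the power that minimizes their skewness.
5. Calculate background as i's mean outgoing score times j's mean incoming score, omitting the pair itself. Regress the scores on background and keep the residuals.
6. Divide each residual by sqrt(max(v, median v)), where v is the product of the standard deviations of i's outgoing and j's incoming residuals.
7. Set the threshold in matched simulations, counting connections at fixed precision after each step. Judge recovery against synapses whose target ever fired in the source's bin or the next.

Support for this procedure comes from a narrow class of simulated networks, so gains in culture may differ. The surviving pairs are candidates, and inhibitory or unused synapses will be missed.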